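Read hastily, unchanged aggregate size says that a mutation in the yeast prion protein Sup35 does nothing. But a tagged fragment added as a tracer can erase the mutation's effect, possibly by recruiting the chaperones that break aggregates up. A tracer shared by both strains can thus change the difference between them.

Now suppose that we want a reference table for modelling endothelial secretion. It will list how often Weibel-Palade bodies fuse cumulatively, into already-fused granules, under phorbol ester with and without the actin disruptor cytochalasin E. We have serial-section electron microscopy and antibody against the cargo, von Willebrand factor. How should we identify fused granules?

You might put antibody in both dishes during stimulation. It would then be our tracer, handling live cargo, with the drug standing in for the mutation. This time the difference grows, and your model would inherit a false dependence on actin.

The drug alone keeps granules open for minutes, with cumulative fusion still near 10%. With antibody it reaches roughly 50%, probably because trapped cargo stalls clathrin-mediated retrieval. So stimulate without antibody, fix, and only then label the unpermeabilised cells with antibody and 10 nm gold. Run live-antibody versions of both conditions to measure the interaction, but fill your table from the antibody-free pair, counting the fraction of fused granules that touch another.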